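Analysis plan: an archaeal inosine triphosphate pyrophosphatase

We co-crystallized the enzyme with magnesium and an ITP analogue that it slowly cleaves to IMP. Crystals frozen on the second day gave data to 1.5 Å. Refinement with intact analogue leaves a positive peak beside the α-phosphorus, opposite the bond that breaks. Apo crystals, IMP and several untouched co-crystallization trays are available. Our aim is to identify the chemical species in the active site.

The natural first move is to soak IMP into apo crystals and use those coordinates in a substrate/product mixture. That could wrongly rule the mixture out. In-line attack inverts the phosphorus and leaves the new oxygen on the attack axis. Product made in the crystal can keep this pose even without ordered metal or leaving group, while added IMP may relax away from it. The uncovered peak would then suggest a pentacovalent intermediate.

Our product reference will therefore come from the same co-crystals, aged until the reaction ends.

1. We will leave the remaining trays to age without adding analogue, which could keep substrate in the site.
2. We will assay drops to estimate a first-order rate constant k and allow about 3/k for 95% conversion. Crystal and solution rates may differ, so we will harvest at several ages.
3. We will accept a crystal as fully reacted when omit maps show a clear monophosphate and no β- or γ-phosphate, checking phosphorus anomalous differences if measurable.
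4. Starting from a ligand-free model, we will build IMP from omit density and confirm its pose in several crystals.
5. We will superpose aged and IMP-soaked structures on the day-two structure to see which puts an oxygen in the peak.
6. We will refine substrate at occupancy q and aged-crystal product at 1 − q, both tetrahedral. Leaving-group density will set q, provided that group departs after cleavage.

A pentacovalent model may fit equally well, and two averaged tetrahedra can look flat. We will therefore also seek the signs of a mixture: a leaving group weaker than the α-phosphate, inflated leaving-group B-factors at full occupancy, and fading attacking-water density.

Support for this approach comes from one enzyme, and our product may relax or leave before harvest. If both preparations show the same pose, either will serve.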